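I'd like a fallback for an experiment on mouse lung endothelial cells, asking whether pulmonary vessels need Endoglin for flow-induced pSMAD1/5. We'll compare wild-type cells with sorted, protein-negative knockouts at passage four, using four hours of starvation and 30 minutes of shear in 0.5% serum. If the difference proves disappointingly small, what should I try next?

Residual Endoglin would be most people's suspect, but your cells are protein-negative. Look instead at how far the assay rations what the missing protein normally catches. The tighter such rationing, the more necessary a catcher tends to appear, so tuning for a bigger difference can lead away from physiology.

Serum provides Endoglin's ligands, BMP9 and BMP10, and yours is already diluted two-hundredfold. Starving harder might produce a defect that a perfused lung never shows. In human umbilical vein cells, knockdown blunts the 30-minute response in 0.2% serum but not detectably in 20%, probably owing to ligand supply. By 24 hours in 20%, it elevates pSMAD1/5. Your cells may differ, so check.

Go up in serum, whatever the first result. Make unstarved cultures in 20% your main condition, including static controls, and sample low and high shear at 30 minutes and 24 hours, ramping into long high-shear runs. Compare genotypes within each condition, allowing for an increase. Only a deficit that survives rich medium would support a requirement in the lung.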